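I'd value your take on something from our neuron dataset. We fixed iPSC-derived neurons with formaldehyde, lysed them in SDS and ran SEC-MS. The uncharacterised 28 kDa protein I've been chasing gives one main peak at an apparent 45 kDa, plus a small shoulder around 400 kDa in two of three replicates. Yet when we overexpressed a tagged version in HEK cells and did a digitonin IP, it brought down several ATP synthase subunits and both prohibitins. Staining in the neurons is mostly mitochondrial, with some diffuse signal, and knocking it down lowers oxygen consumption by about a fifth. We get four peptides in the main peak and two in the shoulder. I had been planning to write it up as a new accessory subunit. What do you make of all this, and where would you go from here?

It is probably a mitochondrial protein, but I wouldn't call it an accessory subunit yet. Prohibitins and ATP synthase are common background in digitonin IPs, particularly with overexpressed mitochondrial baits, and many knockdowns lower respiration by a fifth.

An apparent 45 kDa is plausible for a 28 kDa monomer in SDS, but it needn't be free in the cell. Complexes in or facing the matrix can crosslink too poorly to survive SDS even when cytosolic ones hold. The shoulder could reflect a real interaction, but two peptides in two replicates is thin evidence. First check the known ATP synthase subunits in those same runs. If they are also mostly monomeric, crosslinking was too weak to judge. If they run large while yours stays small, stable membership is less likely.

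The most decisive experiment is blue native PAGE of unfixed neuronal mitochondria, using about 4 to 6 g digitonin per gram of protein. Blot for your endogenous protein, ATP5F1A and PHB2, with knockdown cells alongside. A subunit should follow ATP synthase monomers and dimers, whereas an assembly factor may track intermediates or cause them to accumulate when depleted. Without a good antibody, use targeted MS on gel slices.

If it comigrates, follow with reciprocal endogenous IPs, including an unrelated mitochondrial bait, and rescue the knockdown. Check your respiration traces too, since an ATP synthase limitation should be largely relieved by FCCP. For now, you can describe a mitochondrial protein whose depletion reduces respiration.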